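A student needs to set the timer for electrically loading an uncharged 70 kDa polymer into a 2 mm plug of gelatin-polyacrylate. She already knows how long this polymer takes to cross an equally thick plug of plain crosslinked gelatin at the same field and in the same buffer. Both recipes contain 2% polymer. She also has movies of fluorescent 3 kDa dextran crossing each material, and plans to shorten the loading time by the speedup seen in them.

A front advances by drift and diffusion, so apparent mobility in field E is μ = (v_on − v_off)/E, using powered and unpowered speeds. Each network treats sizes differently, so define S = μ_70/μ_3. Drift time is distance/(μE), which gives

t_plain/t_blend = ratio_3kDa × S_blend/S_plain.

Her shortcut requires equal S values. However, S can be about 0.5 in gelatin and 1.5 with polyacrylate, making her timer setting roughly three times too long. Evidence for this reversal is mixed, so she should measure both sizes in both gels before calculating the time.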